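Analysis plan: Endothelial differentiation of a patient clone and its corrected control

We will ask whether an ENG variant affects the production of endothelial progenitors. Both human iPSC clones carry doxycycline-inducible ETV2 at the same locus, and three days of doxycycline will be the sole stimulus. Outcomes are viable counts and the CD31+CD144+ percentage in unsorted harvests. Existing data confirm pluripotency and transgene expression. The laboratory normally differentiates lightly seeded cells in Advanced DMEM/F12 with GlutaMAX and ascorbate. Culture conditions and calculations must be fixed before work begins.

When ETV2 alone drives differentiation, the double-positive percentage reflects the induction medium as well as the cells. Our customary medium would be expected to convert only about a third, and mTeSR about four-fifths, whereas dense cultures in plain DMEM/F12 should exceed 95%. Poor conversion caused by the medium could obscure a genotype effect or be mistaken for a defect.

Medium. All inductions will use plain DMEM/F12, verified as insulin-free from its formulation sheet. Advanced DMEM/F12, ITS and standard B-27 are excluded because they contain insulin. Insulin reduces purity, although it does not explain every difference between media.

Calibration. Experience with these conditions covers few lines. Each clone will therefore be tested at 1, 2 and 3 million cells per well of a six-well plate in three independent runs. We will then fix a common density and set acceptance limits from the corrected control.

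Procedure. Single cells will be seeded on Matrigel in mTeSR with 10 µM Y-27632. After 24 hours, nearly confluent wells will be rinsed and given plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. This will be replaced at 24 and 48 hours of induction. At 72 hours, we will record cobblestone coverage and colony-like aggregates, harvest with Accutase, count and stain.

Calculations. Purity is the double-positive fraction of live single cells. Yield is viable cells harvested × double-positive fraction ÷ cells seeded. A yield below one is expected and will not count as failure. Clones will be compared within runs, with the independent run as the replicate.

Interpretation. Low purity will prompt a review of the medium and starting confluence before any genetic explanation. Markers will not be treated as evidence of maturity. Functional work will follow two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and those results will be reported separately.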